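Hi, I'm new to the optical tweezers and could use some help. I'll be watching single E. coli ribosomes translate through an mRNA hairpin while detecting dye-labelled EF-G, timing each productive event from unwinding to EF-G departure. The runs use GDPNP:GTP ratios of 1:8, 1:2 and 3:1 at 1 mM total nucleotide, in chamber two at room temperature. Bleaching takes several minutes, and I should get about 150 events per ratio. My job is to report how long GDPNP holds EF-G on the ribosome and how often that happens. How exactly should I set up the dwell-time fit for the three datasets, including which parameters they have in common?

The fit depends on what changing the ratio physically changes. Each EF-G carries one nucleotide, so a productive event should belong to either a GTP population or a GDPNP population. But does an event that starts with GDPNP have to end with it? If the analog occasionally dissociates while EF-G stays bound, the solution refills the site. GTP would let the factor finish, and fresh GDPNP would keep it waiting. The ratio would then control the length of long events as well as their number. A fit with a common slow lifetime rules this out before the data can speak.

That argument justifies freeing the parameter, but gives no exchange rate. The size of the effect is something only measurement on EF-G could have taught: expect long dwells of a few seconds at your lowest ratio and several times that at 3:1. Exchange is a likely, indirect explanation. Your three slow-lifetime estimates will show whether the pattern holds.

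Fit the datasets separately by unbinned maximum likelihood, using p(t) = (1−f)exp(−t/τfast)/τfast + f exp(−t/τslow)/τslow, with all three parameters free. Report τslow and its fraction among productive events for each ratio, because one intrinsic GDPNP hold time would probably mislead. Bootstrap the intervals, especially for the sparse 1:8 tail, and censor truncated dwells.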